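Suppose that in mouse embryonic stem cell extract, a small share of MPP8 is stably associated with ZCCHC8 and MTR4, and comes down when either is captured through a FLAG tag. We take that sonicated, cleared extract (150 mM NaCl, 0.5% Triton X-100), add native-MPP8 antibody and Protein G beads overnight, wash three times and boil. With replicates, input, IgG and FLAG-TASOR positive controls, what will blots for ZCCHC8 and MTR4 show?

Co-immunoprecipitation works best on soluble complexes that survive washing and leave the antibody's epitope exposed. MPP8 is a chromatin protein, so solubility could have been a problem, but your complex is already in the cleared extract and is stable enough for FLAG capture. The remaining assumption is epitope access. ZCCHC8 or MTR4 would have to hide nearly all the relevant epitopes to abolish recovery, and nothing here suggests that.

The antibody could also bind ZCCHC8 or MTR4 directly, which IgG wouldn't reveal. That would require a particular cross-reaction with proteins unrelated to MPP8, which is unlikely, and the FLAG captures already establish the association without using this antibody for the pull-down. An MPP8-depleted extract would settle it if the bands were surprisingly strong.

You should see both ZCCHC8 and MTR4 in the MPP8 eluate, at their input positions and above the IgG background. Because only a small share of MPP8 carries them, expect faint bands representing a small fraction of input, beside strong recovery of MPP8 and FLAG-TASOR. Load plenty of eluate against diluted input. Both proteins run well above the 50 kDa heavy chain, so fully reduced antibody shouldn't obscure them.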